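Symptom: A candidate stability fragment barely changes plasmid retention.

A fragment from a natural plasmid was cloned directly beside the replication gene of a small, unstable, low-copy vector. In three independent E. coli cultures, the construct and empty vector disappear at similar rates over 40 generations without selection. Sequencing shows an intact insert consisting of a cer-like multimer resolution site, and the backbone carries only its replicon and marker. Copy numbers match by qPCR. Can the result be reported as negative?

Yes. Report that the fragment gave no detectable stabilization of this vector in this host.

Direct cloning can give a false negative when the insert is a type IA partition cassette. Its ParB protein spreads from parS and may silence adjacent replication or selection genes. Such cassettes call for flanking lac operators together with lacIq on the backbone, so that bound LacI can contain the protein.

This insert is only a recombination site, and the plasmid supplies neither ParB nor parS. There is no spreading protein to contain, so rebuilding with operators and lacIq should gain nothing.

Finish the analysis in the ordinary way. For each culture, divide plasmid-bearing colonies by all colonies on nonselective plates at 0, 20 and 40 generations. Present the construct beside the empty vector, with the variation between cultures and the copy numbers.

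Name the strain and limit the conclusion to these conditions. A resolution site depends on host recombination proteins and helps when multimers contribute to loss, so it may still matter on its native plasmid.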